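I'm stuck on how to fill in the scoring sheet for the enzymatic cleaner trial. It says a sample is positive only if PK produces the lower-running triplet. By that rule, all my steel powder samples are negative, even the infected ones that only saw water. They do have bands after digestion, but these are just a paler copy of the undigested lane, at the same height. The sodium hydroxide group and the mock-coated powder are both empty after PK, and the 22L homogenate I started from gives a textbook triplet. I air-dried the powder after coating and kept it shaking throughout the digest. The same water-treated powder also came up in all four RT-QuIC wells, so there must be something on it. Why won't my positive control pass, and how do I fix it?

Your control is most likely positive, and fails only because the rule was written for homogenate. Prion protein dried onto steel and digested there can survive as paler bands at its original height, possibly because binding shields the cleavage sites. The empty mock, homogenate triplet and RT-QuIC result support real prion material being there, and with shaking throughout, settling is unlikely.

Fix the rule with a documented amendment, applied to every group. Score PrP remaining after PK as positive, shifted or not and with no fixed intensity ratio, provided that:

- Infected and mock powder controls both show clear PrP without PK. Run the undigested mock to confirm it had PrP to lose.
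- PK clears the mock powder and uninfected homogenate.
- Infected homogenate gives the shifted triplet.

The pattern may vary with strain, surface and digestion conditions, so confirm it by running powder eluates beside homogenate, both with and without PK. This also checks whether the bound PrP is already truncated, leaving nothing to shift. Full-length PrP reaches about 35 kDa and reacts with an N-terminal antibody, whereas the core spans about 19 to 30 kDa and doesn't. An undried batch will show whether drying is responsible.

You don't need to recover a triplet. Keep digesting on the powder, then add reducing sample buffer directly, heat at 95°C for 10 minutes and load equal powder equivalents, treating them as infectious. Avoid boiling in SDS before PK, which destroys resistance.

Until the amendment is agreed, enter "PK-resistant signal, no shift; not scorable under current rule", since negatives would make water look effective. Then count unshifted bands in the cleaner group as residual contamination, compared with the water and sodium hydroxide groups and backed by RT-QuIC. A blank lane doesn't establish loss of infectivity, which needs a bioassay.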